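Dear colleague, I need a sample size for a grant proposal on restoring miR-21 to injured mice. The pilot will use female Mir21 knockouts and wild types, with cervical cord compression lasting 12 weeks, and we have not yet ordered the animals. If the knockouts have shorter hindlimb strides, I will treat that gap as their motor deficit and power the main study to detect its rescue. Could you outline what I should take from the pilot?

Establish that there is a deficit to rescue before calculating anything. In your model, female knockouts do stride shorter, but they also swim faster and remain longer on a rotating rod than wild types. Their performance advantage is more than half, so you could end up powering a study to remove it.

Order enough mice for sham surgery in both genotypes. At week 12, compare strides at matched walking speed, and film swimming at 25–30°C, measuring speed only during continuous swims clear of the walls.

Measure touch sensitivity as well, since guarding against pain might account for the short steps. After an hour's acclimatization, count withdrawals to ten touches per paw with a 0.4 g von Frey filament. Leave out of that analysis mice with more than two withdrawals before surgery.

If shams share the stride gap, express each genotype's gait relative to its own shams. Base the sample size for motor capacity on the difference and variability in swim speed. Rewrite the aim as testing what miR-21 does to performance and to walking, with each reported separately.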